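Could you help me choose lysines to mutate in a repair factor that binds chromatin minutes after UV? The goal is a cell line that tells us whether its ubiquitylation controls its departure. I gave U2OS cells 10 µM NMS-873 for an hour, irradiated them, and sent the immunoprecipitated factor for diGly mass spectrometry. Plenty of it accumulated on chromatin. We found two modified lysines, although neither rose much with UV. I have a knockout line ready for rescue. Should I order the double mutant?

A burst of ubiquitylation draws on the free ubiquitin available when the stimulus arrives. An hour of p97 inhibition can strongly suppress that burst, as proteasome inhibition can, probably by leaving ubiquitin tied up in older conjugates. Your factor could therefore have accumulated on chromatin while carrying less ubiquitin, and your list may lack the induced sites. Hold the order until you have done the following.

1. Run a drug-free time course, for example 5, 15 and 30 minutes after UV. Use denaturing lysis with nuclease digestion to recover the chromatin-bound factor, then immunoprecipitate and blot for ubiquitin.
2. At the peak, compare vehicle with your pretreatment, each with an unirradiated partner. You can also add NMS-873 at or just after irradiation, but that timing is untested, so keep it only if it outperforms vehicle.
3. Divide each ubiquitin signal by the recovered factor signal, then by the same ratio for unirradiated vehicle.
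4. Examine XPC ubiquitylation and, ideally, free ubiquitin. A fall in both supports a general shortage.
5. Repeat the site mapping under the condition with the best induction, and choose lysines from those data.
6. Rescue the knockout with wild type and mutant in parallel. Confirm that the mutant loses the induced modification but still binds its partners. If it belongs to a ligase complex, check that other substrates are still modified. Then compare residence at damage.
7. Finally, give the mutant cells the inhibitor to reveal effects unrelated to your factor's ubiquitylation. The knockout alone cannot do this cleanly, since it also loses whatever the factor does downstream.

The evidence for suppression comes from DDB2 and XPC in whole-cell material, depletion is an inference, and laboratories report mixed results. Step 2 will tell you whether your own sample preparation was affected.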